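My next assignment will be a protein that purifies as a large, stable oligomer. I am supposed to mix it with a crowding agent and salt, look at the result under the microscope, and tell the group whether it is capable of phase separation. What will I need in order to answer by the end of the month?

Writing "cannot condense" at the first sight of clumps could dismiss a protein that condenses when disassembled. Synechocystis IM30 barrels aggregate in 10% PEG and 100 mM NaCl, whereas IM30 taken apart by urea or mutation makes spherical droplets. If I see clumps, I will repeat with 3 M urea in the final sample and judge shapes microscopically. That dose may not suit my protein, so I will confirm dissociation and a folded core by light scattering and circular dichroism. My verdict waits for that retest and a urea-free, assembly-defective mutant.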